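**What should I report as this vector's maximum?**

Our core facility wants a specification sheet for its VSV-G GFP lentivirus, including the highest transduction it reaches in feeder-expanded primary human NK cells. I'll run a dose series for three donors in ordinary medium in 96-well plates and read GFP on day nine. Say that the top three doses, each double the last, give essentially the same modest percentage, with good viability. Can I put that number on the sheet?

**Best answer**

The detail that matters is that your vector carries VSV-G and has reached saturation. If quadrupling the dose leaves the positive fraction unchanged and the cells stay healthy, you have the plateau you were asked to measure, and you can report it.

Ordinary medium does leave a lot of NK transduction unrealised when people use limiting amounts of lentivirus with the baboon endogenous virus (BaEV) envelope. For them, adding methylcellulose to reach 3 centipoise gives something like five to eight times as much. Thickening also gives VSV-G some help at low doses. It does not raise the maximum that VSV-G reaches in NK cells, however, and that maximum is your whole question. Your usual medium is fine.

Day nine is a good choice too, since earlier GFP readings overstate stable transduction. Gate on live NK cells, set the threshold with untransduced cells, and average the plateau doses within each donor. Put the mean and donor range on the sheet, along with the envelope, the readout day and the lowest dose that reaches the plateau.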